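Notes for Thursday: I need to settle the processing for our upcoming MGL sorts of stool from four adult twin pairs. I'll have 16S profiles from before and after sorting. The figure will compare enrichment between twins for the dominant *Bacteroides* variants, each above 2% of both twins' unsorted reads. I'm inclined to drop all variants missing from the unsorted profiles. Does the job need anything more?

I would hesitate if I were looking for new binders. In fecal MGL sorts, variants that recur only after sorting can match strains that bind specifically, so they would deserve an unscored list and culture tests.

But everything in my figure must exceed 2% before sorting. The dropped variants can't meet that condition, wherever they come from, and each of my targets has a measured denominator. I'll apply the usual filter, divide sorted by unsorted relative abundance consistently across samples, and compare the twins.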